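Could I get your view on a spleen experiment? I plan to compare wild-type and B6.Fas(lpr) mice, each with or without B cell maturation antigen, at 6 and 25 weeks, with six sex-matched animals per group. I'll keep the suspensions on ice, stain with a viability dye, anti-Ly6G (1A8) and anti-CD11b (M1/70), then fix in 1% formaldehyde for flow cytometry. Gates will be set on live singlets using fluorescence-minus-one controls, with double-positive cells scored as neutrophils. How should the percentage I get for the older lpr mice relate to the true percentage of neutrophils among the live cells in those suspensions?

The first thing I notice is your clone, 1A8. By 25 weeks an lpr spleen will have expanded myeloid populations, so I'd ask whether inflammatory monocytes could land in the double-positive gate. With the Gr-1 antibody RB6-8C5 they could, because it also recognises Ly6C. But 1A8 is specific for Ly6G, and monocytes, macrophages and dendritic cells are essentially negative. Eosinophils are negative or dim and few in number, and the abundant double-negative T cells lack Ly6G too.

To inflate your figure appreciably, some sizeable population would have to be bright for both markers, and there isn't a plausible candidate. Immature neutrophils and so-called granulocytic suppressor cells will be included, but they belong to the neutrophil lineage anyway. Sticky dead cells and most conjugates are removed by your live singlet gates.

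So your percentage should closely match the true percentage of neutrophils among live cells in those suspensions, in the older lpr mice as in the other groups, with or without B cell maturation antigen. I'd run the panel as planned.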